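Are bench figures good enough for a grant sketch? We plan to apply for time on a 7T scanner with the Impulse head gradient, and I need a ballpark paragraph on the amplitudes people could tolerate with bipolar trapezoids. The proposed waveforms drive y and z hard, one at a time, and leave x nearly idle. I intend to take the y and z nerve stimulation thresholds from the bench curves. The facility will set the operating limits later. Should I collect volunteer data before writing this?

No, the bench curves will do for that paragraph.

The time to distrust them on the Impulse is when you need the left-right axis. That axis mainly stimulates the nose and forehead, and its threshold in the scanner is far below what bench tests and simulations suggest, by roughly 40% against the bench at a 300 µs rise time. Anyone setting an x limit needs scanner measurements, with head position confirmed on images and volunteers of the relevant ages.

Your waveforms put the load on y and z. Those axes mainly stimulate the shoulders, chest and hands, and their bench and scanner thresholds roughly agree on this coil. You also want only a planning estimate, which is a job that bench values can do.

Read off each threshold at your intended rise time, and allow for the scanner value being about a fifth lower. For example, if a curve gave 150 mT/m, you would sketch the project around a threshold of 120 to 150 mT/m. Describe it as a bench-based estimate and submit the application.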